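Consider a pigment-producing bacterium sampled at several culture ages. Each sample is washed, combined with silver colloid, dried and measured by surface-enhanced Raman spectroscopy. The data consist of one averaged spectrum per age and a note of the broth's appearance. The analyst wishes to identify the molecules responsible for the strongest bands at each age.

Total pigment equals pigment in broth plus pigment held by cells. Washing removes the first term, and drying apparently delivers the second to the silver. Hence washed cells can show mainly pigment, on a schedule unrelated to broth colour. In P. aeruginosa, pyocyanin may dominate late exponential spectra but be negligible in blue-green stationary cultures. Therefore match each age against both pigment and nucleobase standards, at equal cell density. Because release is inferred, check each strain: the bands should be missing from filtered final wash and undried cell–colloid supernatant.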